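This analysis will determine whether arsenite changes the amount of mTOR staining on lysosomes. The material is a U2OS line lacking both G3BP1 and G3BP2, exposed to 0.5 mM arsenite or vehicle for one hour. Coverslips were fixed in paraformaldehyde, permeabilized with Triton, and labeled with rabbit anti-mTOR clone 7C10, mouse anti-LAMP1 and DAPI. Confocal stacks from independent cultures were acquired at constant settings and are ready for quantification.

An mTOR image shows only the pools that the chosen antibody can detect. Clone 7C10 reveals lysosomal mTOR but can miss mTOR in stress granules. Where both compartments are present and of interest, a parallel coverslip must therefore be stained with a granule-detecting antibody such as sc-1549-R.

Cells lacking both G3BP proteins do not assemble stress granules in response to arsenite. There is thus no granule pool to overlook, and the endpoint is lysosomal in any case. The analysis will proceed with 7C10 alone.

1. We will segment lysosomes from the LAMP1 channel, applying the same rule to both conditions.
2. After subtracting background, we will divide the mean 7C10 intensity within each cell's mask by the mean in adjacent cytoplasm.
3. We will average these ratios within each culture and compare arsenite with vehicle, treating independent cultures as the replicates.

The outcome will be reported as lysosomal mTOR enrichment. It will not be described as intact mTORC1, because mTOR staining does not establish that Raptor is present.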